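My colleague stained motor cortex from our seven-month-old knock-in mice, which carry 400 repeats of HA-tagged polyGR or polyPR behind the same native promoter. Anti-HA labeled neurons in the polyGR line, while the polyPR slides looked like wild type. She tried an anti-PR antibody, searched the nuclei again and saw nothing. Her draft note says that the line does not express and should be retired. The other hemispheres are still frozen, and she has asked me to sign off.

Keep the line. Long polyPR from a native promoter can escape both stains even when matched polyGR stains well, because both antibodies need enough accessible epitope in fixed tissue. The nuclear expectation comes from short, overexpressed repeats. Compare transcripts by quantitative RT-PCR between a shared upstream exon junction and the tag. Then sonicate the frozen tissue in RIPA with 2% SDS and run a PR sandwich immunoassay on the cleared lysate, alongside wild-type and polyGR controls. If that is positive, report polyPR as expressed with unknown localization and continue phenotyping.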